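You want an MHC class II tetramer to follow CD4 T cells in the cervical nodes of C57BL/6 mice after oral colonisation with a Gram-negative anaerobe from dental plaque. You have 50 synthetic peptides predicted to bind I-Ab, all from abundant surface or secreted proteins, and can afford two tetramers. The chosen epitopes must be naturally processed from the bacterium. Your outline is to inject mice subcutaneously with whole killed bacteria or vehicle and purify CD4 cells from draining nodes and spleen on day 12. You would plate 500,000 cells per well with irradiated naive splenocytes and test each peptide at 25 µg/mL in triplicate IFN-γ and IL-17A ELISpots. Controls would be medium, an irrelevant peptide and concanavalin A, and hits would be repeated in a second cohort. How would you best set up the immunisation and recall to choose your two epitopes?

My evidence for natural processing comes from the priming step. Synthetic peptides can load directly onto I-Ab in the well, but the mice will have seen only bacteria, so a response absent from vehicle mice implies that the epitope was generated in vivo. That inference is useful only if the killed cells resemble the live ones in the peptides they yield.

It also requires each specificity to expand enough to give spots. There is some experimental evidence that whole bacteria can leave a useful epitope undetectable, probably because the response is spread so widely. I could not predict that from my outline, and how often it happens is uncertain, but it persuades me to move the processing test to the recall step.

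I will prime subcutaneously with pools of up to nine peptides, at 100 µg each plus 25 µg LPS in incomplete Freund's adjuvant. On day 12, wells of 500,000 CD4 cells and 300,000 irradiated splenocytes will receive either peptides at 25 µg/mL or killed bacteria, starting near 10⁸, with IFN-γ developed after about 46 hours. I will repeat the best candidates with one peptide per group, and choose two for which both kinds of recall exceed those in adjuvant-only mice.

That establishes presentation from killed cultures, which may still differ from bacteria living in the mouth. I will therefore validate both tetramers on magnetically enriched cervical node cells, looking for more CD44-high binders after colonisation than after sham treatment, and accepting that one may fail.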